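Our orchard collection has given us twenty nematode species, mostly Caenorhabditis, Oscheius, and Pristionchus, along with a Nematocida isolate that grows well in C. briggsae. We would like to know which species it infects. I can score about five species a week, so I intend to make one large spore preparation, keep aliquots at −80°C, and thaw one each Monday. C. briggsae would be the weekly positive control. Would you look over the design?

The change that matters most is to purify spores for each weekly group and use them immediately, without freezing. A batch kept at −80°C can stop infecting marginal hosts yet go on infecting C. briggsae, which even weakened spores may colonize. You would get reassuring controls and too narrow a host range.

I would run it this way.

1. Maintain infected C. briggsae throughout the survey, and synchronize test larvae for each Monday.
2. That morning, purify the spores, filter away worms and eggs, and count. Plate them the same day. A short wait on ice is reasonable, but no storage period is known to be safe.
3. Give every species in the group the same dose from that preparation. Include C. briggsae and spore-free plates every week.
4. Test at least two strains of each species, and add plates at a higher dose.
5. Incubate at 23°C and look for meronts and spores at about 72 hours. Examine negatives again at 120 hours.
6. Aim for three rounds per species, each from a new purification. Log spore age, storage history, the number infected, and the number examined.

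If you ever fall back on frozen aliquots, trust their positives and redo their negatives with fresh spores. Describe a species infected only by fresh spores as weakly susceptible. For one that stays negative, state the conditions and give 3/n as the approximate 95% upper bound. Sixty uninfected worms would put that bound near 5%, for that inoculum only.

The evidence behind this precaution is thin. We do not know how quickly activity is lost, whether freezing or ageing is responsible, or whether extra spores compensate. You can assess your isolate by testing one preparation fresh and after storage, with identical doses and strains. Include the least susceptible host that fresh spores infect, and keep it as your sensitivity control afterward.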